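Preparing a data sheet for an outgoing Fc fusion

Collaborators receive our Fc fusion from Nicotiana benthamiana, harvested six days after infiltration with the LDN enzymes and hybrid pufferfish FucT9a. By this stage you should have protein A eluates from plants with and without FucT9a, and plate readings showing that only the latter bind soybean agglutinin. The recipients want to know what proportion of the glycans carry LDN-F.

1. Conclude from the plate only that little accessible LDN remains. FucT9a can produce a sizable amount of fucosylated terminal GlcNAc, which has no GalNAc to bind.
2. Probe both eluates with anti-LDN-F. Weak staining points toward side products, although even clear staining cannot supply a proportion.
3. Cleave off glycans with PNGase A and tag them with anthranilic acid. Record negative-mode spectra before and after a mixed β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digest. Fucosylated antennae resist, while those of the control must vanish.
4. Assign peaks using m/z ≈ 1030 + 203 × antennary HexNAc + 146 × fucoses + 132 × xyloses. With core fucose and xylose, 1657 is fucosylated GlcNAc and 1860 is single LDN-F. Count 1714 as LDN-F lacking core fucose only if it resists digestion, because LDN and two terminal GlcNAcs also fit that mass.
5. Divide each product's intensity by the summed glycan intensity after digestion, and check agreement with the blot. Mark the values as semiquantitative.
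6. List fucosylated GlcNAc separately, since it could engage fucose-recognizing receptors. For richer LDN-F, switch to schistosome FucTD or FucTE and remeasure, as their advantage is known from only one carrier.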